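X-ray crystallography is meant to reveal the structure of the compound you made. Yet during weeks of crystallisation in ethanol and water, a normally inert trifluoromethyl group can occasionally turn into an acid group, leaving you modelling a molecule that is no longer there.

Enzyme assays have a similar weakness. Endothelial lipase loses activity while incubating at 37°C, faster with heparin for unknown reasons, and the loss can resemble inhibition. In each case, waiting alters the material.

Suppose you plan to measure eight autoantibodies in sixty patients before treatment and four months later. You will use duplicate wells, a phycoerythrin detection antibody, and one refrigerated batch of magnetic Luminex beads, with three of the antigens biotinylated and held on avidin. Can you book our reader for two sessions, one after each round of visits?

That schedule ties the comparison to a reagent's age, so any slow change in it will be credited to treatment. Your antigens wait as the compound and the lipase do, although the chemistry may differ. Weeks at 4°C can raise or lower their signals, probably through instability, and the biotinylated three are most at risk. No plate-wide factor corrects both directions.

Book both sessions, but freeze the beads at −80°C in single-run aliquots immediately after coupling, loading and blocking. Directly coupled and avidin-captured preparations both tolerate one thaw in ordinary storage buffer. Allow 60,000 beads per region per plate. Verify your antigens against refrigerated beads after 24 hours, and bring freshly thawed aliquots of the same control serum to both sessions.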